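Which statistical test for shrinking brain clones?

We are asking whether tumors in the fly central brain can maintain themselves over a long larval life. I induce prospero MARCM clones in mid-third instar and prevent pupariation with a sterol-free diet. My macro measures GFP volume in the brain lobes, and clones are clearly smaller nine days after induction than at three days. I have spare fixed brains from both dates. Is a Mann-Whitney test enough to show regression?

No test on those volumes can establish regression, because your macro only sees cells that still contain GFP. In the nerve cord, late-induced prospero neuroblasts turn quiescent-like within roughly a week of extended larval life. Many go dark but still stain for Miranda, so a surviving tumor appears to shrink. I would not assume the effect is equally large in the brain, but your spares let you check.

Stain them for Miranda, GFP, DNA and phospho-histone H3. Trace each connected group of excess Miranda-positive cells in three dimensions without a GFP mask, including groups with no green at all. Map normal neuroblasts in uninduced brains of the same age and diet, and exclude them by position. Cell size will mislead you, since old normal neuroblasts shrink too.

At each date, record total neuroblasts per cluster and divide the green ones by that total. Steady totals with a falling green fraction mean label loss, and fewer mitoses would support quiescence. If totals also drop, assay death and differentiation. Clustering is not proof of lineage, so report results with and without doubtful cells.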